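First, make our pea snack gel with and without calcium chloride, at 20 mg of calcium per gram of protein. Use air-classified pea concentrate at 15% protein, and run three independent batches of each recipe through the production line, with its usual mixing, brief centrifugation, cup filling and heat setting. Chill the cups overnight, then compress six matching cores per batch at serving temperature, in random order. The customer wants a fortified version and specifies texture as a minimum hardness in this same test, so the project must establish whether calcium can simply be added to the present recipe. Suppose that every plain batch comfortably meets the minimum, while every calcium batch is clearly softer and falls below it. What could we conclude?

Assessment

At 15% protein, the dose comes to 3 g of calcium per kilogram, or roughly 75 millimoles, with twice as many chloride ions. That is enough to screen charges, bind protein and phytate, and lower the pH. Pea protein could therefore clump before heating and set into a coarser, weaker network, so a softer gel would be chemically reasonable.

The centrifugation could also contribute. Larger aggregates sediment faster, so if any sediment is left behind, the calcium cups might contain less protein. That would undermine a claim that calcium weakens the network at equal protein content and pH. But our question is what happens when we add it to the present recipe, and the spin belongs to that process. Any protein loss or pH shift would also occur in production, so it counts as part of the effect we want to measure.

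Could chance or handling explain the gap? The six cores share a batch, so we have three replicates per recipe, rather than eighteen. That would be thin for a marginal difference, but here independent batches fall consistently and clearly on opposite sides of the limit. Matching cores, equal chilling and random testing order leave little room for geometry, temperature or instrument drift to create that pattern. The passing plain batches also show that the ingredients and line can deliver the required texture.

We might finally wonder whether compression hardness captures what matters, since a softer snack could still be pleasant to eat. However, the customer has defined acceptance by this very test, so a gel below the minimum fails whatever its other merits.

We could conclude with high confidence that calcium chloride at this dose cannot simply be added to the present recipe and process while meeting the hardness specification. Fortification would need a change of formulation or processing, and the result would leave the cause of softening open. The experiment answers the project's question and should go ahead as planned.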